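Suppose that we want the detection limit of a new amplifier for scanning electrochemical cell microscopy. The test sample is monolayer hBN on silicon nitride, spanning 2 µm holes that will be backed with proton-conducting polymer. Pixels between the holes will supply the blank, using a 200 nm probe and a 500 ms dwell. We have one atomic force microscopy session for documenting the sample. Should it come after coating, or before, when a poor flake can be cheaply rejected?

The blank assumes that any point above solid support is cut off from the reservoir below. Yet where a permeable sheet lifts from its support, whatever crosses it may travel sideways through the gap to an opening.

Here the gaps are cavities under hBN wrinkles, and the openings are the holes. Protons can pass from one to the other, probably through trapped water. Evidence for this is sparse, but any such pixels would raise the mean and spread of the blank, making the amplifier seem worse than it is. Coating itself creates wrinkles, so an earlier image cannot show all the places to avoid.

Take the session after coating, because a wrinkle connected to a hole can carry real current over intact nitride. Record height and adhesion, looking for ridges a few nanometres high and tens of nanometres wide. Cover the neighbouring holes too, since a ridge may be fed from outside the current map. Overlay the current, trace any active lines to their holes, and calculate the detection limit only from flat supported pixels clear of wrinkles and rims.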